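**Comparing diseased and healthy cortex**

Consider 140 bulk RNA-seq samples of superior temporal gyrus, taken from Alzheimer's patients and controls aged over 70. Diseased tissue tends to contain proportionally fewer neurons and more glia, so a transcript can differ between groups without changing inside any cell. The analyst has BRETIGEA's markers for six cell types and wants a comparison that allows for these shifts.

Adjust by default for neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. The sixth score, for oligodendrocyte progenitors, is usually unstable because its markers scarcely correlate.

Two checks settle the choice. First, obtain each type's median pairwise correlation over its top 100 markers, expecting roughly 0.1 for progenitors and 0.4–0.8 otherwise. Second, correlate estimates across 100 random draws of 50 of the top 500 markers (25 of 250 for progenitors). Retain types that are coherent and reproducible. These correlations are only guides, and other regions, ages or panels need fresh assessment.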